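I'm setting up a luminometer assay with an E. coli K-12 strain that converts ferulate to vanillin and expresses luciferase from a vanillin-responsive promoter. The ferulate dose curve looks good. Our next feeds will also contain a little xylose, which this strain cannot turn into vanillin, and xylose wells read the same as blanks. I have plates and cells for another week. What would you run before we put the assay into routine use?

Run ferulate and xylose together, alongside their controls. Your xylose wells show that the sugar does not switch the sensor on, but they cannot show whether it changes the response to ferulate. Light output also depends on uptake, enzyme regulation and the cell's metabolic state.

Muconate sensing in Corynebacterium glutamicum ΔcatB illustrates the risk. Quinate cannot become muconate there and gives no signal alone, yet as little as 0.1 mM amplifies the response to benzoate. Removing QsuB, which routes quinate carbon to protocatechuate, removes the amplification. That knowledge covers one pair in one host, so xylose could raise your signal, lower it or do nothing.

1. Choose a ferulate dose on the rising part of the curve, in the final strain, that permits normal growth. A saturated sensor would conceal an increase.
2. Split each of several independent cultures into wells with no addition, ferulate, xylose and both. Read light and cell density at the same time point.
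3. Using mean light per unit density, L, calculate E = (L_both − L_xylose)/(L_ferulate − L_none). Independence predicts 1. Judge any departure against the variation between cultures.
4. If E departs from 1, dilute the xylose serially and repeat. Do not assume that a little is too little to matter.
5. If the strain carries another reporter, repeat without it. Also test a constitutive luciferase control, since metabolism can affect light production itself.
6. To trace an interaction, delete a candidate linking enzyme, even though its product cannot become vanillin. Xylose isomerase is a sensible first test of whether xylose must be metabolized. Rerun all four conditions and see whether E returns to 1.
7. Build a fresh calibration in whichever strain and feed you adopt.
8. Measure vanillin by HPLC before describing brighter wells as more productive.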